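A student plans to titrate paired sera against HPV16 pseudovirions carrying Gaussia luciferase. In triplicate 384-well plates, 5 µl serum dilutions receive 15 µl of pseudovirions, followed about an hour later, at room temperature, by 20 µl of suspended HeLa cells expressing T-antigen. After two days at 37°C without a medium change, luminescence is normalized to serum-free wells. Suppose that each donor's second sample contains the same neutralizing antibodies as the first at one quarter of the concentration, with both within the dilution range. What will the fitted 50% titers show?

Each donor's second sample will give a 50% titer about one quarter of the first, with titer expressed as the reciprocal dilution. For example, a titer of 4,000 would fall to about 1,000. On a logarithmic dilution axis, the curves will have the same slope and plateaus, separated by 0.6 log units, or two twofold steps.

Neutralization depends on the concentration of antibody that the pseudovirions meet. Because the antibodies are identical, the second serum at 1:1,000 supplies the same neutralizing activity as the first at 1:4,000. The same fraction of particles delivers the reporter plasmid, so the normalized luminescence is the same.

Gaussia luciferase is secreted and accumulates in the unchanged medium, while T-antigen boosts the signal by amplifying the plasmid. Both effects also operate in the serum-free wells and preserve the comparison. The added volumes and incubation conditions can influence absolute titers, but they are shared by both samples. With both midpoints inside the dilution range, the fits should recover the fourfold difference within ordinary replicate error.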